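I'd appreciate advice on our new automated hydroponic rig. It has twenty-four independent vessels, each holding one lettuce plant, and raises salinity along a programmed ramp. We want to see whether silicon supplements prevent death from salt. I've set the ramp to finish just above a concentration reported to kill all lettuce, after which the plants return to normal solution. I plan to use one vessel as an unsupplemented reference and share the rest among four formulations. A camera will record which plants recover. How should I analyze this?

The customary analysis takes unsupplemented survival to be zero and calls every recovery a rescue. Its weakness is that the zero may come from a single plant. Finishing a little saltier doesn't secure it, particularly as a ramp gives plants time to acclimate. Half might recover unaided, and your reference plant's fate would then be a coin toss. I would proceed as follows.

First, look up how many untreated plants faced a comparable exposure. When all n died, survival may be as high as 1 − 0.05^(1/n) at one-sided 95% confidence. That works out to 95% for one plant and 53% for four, before allowing for differences between rigs. A missing count means the claim is unverified. There is little evidence on how often these claims hold, so an unsupplemented run on your rig is worthwhile.

Second, and above all, provide enough controls to cope with some surviving. Use that run or a range of plausible rates to calculate 16p(1 − p)/d² + 2/d per group, where p is the average of the expected survival rates and d is their difference. This gives about 80% power at two-sided 5% significance. Resolving 90% against 50% calls for roughly twenty-six plants each, a little over two full loads altogether.

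Third, keep just one formulation and randomly give it twelve vessels per load, leaving twelve as controls. Even six per group would catch only dramatic effects. You can reconsider the control share after many recent controls have consistently died on this ramp.

Fourth, compare plants that ran together, using Fisher's exact test for one load or its stratified counterpart for several. Give the counts, and say so if they leave the question open. Rely on the published baseline only if your finding stands at its upper limit.

Lastly, choose injury measures now, such as root death and internal browning, and apply them to both groups. Recovery on camera demonstrates neither protection by silicon nor undamaged tissue.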